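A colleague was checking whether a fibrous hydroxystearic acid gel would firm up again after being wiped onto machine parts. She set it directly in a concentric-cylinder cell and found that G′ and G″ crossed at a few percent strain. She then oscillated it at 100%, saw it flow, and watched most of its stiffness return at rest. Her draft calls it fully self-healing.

That claim needs a harsher test. G″ above G′ shows flow, but much of the fibre network may survive and reconnect. Such a gel can heal almost completely after fifty times its crossover strain, yet barely recover from the several hundred percent that wiping readily imposes, whichever cell holds it.

She should shear fresh samples at 100% and 700% for 10 minutes, monitor each for 50 minutes at the same linear strain, and report both recovered moduli as percentages of the original G′. Evidence for 700% is limited, so it is a starting point.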